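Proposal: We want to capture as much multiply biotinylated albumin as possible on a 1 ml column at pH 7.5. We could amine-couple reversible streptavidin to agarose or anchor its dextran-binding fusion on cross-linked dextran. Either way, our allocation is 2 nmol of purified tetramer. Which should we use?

Review: A fixed bed raises the question of whether better presentation is bought with fewer ligands. Saturated fusion resin can hold about half as much target as densely coupled agarose, probably because its anchors crowd the surface. That disadvantage requires enough ligand to exceed what the dextran accepts, roughly 5 nmol/ml. Your 2 nmol fits easily on either support, so supply sets the density and agarose's extra room goes unused.

With density equal, targets bound per ligand decides the product. Take the fusion, which should bind about 1.5 albumins per tetramer against 1 after amine coupling. Apply the whole allocation to the dextran, wash, and plan on a capacity near 0.2 mg.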